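To test whether offspring need a chromatin mark inherited through sperm, worm researchers mate males lacking it and count sterile progeny. The sterility reportedly appears only with mothers of one sensitised genotype, for reasons still unknown. A fertile brood from other mothers therefore cannot clear the mark of a role. In any field, a negative means little until the setup has been shown capable of a positive.

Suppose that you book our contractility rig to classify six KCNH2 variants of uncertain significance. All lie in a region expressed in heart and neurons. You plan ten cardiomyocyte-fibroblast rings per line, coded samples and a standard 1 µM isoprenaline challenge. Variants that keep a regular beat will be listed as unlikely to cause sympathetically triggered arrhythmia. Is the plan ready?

We would query any verdict of harmlessness drawn from a single simplified setting. If simplification has removed what makes a defect matter, harmful and harmless samples give the same reading. Your variants are in the position of the missing mark, and variant-carrying nerves in that of the sensitised mothers. Without them, you risk listing a dangerous variant as benign.

We advise revising the plan. Some KCNH2 variants make sympathetic neurons hyperactive, so that nerve activation yields propranolol-resistant irregularity in tissues that beat more regularly under isoprenaline. Whether yours do is unknown. Unlike the worm cross, this assay cannot use one standard partner, because each variant must be present in the neurons too.

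Allow twelve weeks, including six after fusing each line's sympathetic organoids to its rings. Include all-control tissues and, if possible, a variant known to respond. Bring spares, as roughly a third may be unresponsive. On the rig, record a baseline, add 100 nM atropine and then 30 µM nicotine, and score interbeat variability over the first 30 seconds.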